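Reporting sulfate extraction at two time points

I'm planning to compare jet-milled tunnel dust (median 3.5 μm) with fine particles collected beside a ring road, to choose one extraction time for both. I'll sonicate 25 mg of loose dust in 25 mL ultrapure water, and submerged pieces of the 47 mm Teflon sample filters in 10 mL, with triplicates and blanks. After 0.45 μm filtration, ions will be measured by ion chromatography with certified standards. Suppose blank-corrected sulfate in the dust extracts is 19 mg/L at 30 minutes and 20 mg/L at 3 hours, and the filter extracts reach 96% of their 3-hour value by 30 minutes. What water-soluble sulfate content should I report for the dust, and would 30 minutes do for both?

The dust content follows from concentration, volume and mass. At 3 hours, 20 mg/L in 0.025 L gives 0.50 mg of sulfate from 25 mg of dust, which is 20 mg/g. At 30 minutes, the same calculation gives 19 mg/g, or 95% of the later value.

Loose powder might be expected to dissolve more readily than particles held on water-repellent Teflon. That would matter if you were using the dust alone to choose a time for the filters, but you have a time comparison for each in the form in which it will be extracted. The filters reach 96% by 30 minutes and the dust reaches 95%, so the difference in presentation has no practical effect on the choice. The dust extract is also roughly seventyfold below gypsum saturation, so the levelling off is not a calcium sulfate solubility limit.

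Extending the extraction sixfold gains only 4 to 5%. Because the shortfall is nearly the same for both materials, the shorter time shifts their relative sulfate values by only about 1%, which is within ordinary ion chromatography precision.

Report the dust's water-soluble sulfate as **about 20 mg/g (2.0% by mass)** from the 3-hour extraction, with the standard deviation of your triplicates. **Thirty minutes will do for sulfate in both materials**, and under that routine protocol the dust will read about 19 mg/g.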